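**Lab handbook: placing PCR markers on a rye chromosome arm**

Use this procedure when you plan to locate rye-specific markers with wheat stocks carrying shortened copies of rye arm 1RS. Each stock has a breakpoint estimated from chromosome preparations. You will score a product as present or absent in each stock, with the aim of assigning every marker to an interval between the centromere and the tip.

1. Run about ten mapped markers, mostly distal, on every stock, with intact-arm, no-arm and DNA quality controls. A band alone cannot prove proximal position: wheat line 1AL6 retains markers beyond its nominal break. This is unproven in rye, so start by checking.
2. Confirm that each larger deletion lacks everything the smaller ones lack, because interval scoring depends on that order.
3. Compare conflicting stocks with linkage positions, since a conflict doesn't identify the faulty one.
4. Assign intervals using only stocks whose losses nest in breakpoint order.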